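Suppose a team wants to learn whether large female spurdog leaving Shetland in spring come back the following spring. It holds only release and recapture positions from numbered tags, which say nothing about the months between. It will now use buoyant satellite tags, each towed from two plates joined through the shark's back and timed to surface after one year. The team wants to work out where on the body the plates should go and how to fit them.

Place the plates so far forward that the front wire runs through the cartilage at the foot of the first dorsal spine. This follows from how the record is made.

A tag describes its shark only while attached. Throughout that time, water drags on the tag, the harness transfers the pull to the wires, and the wires press on narrow strips of tissue. Thin muscle near the fin's rear gradually lets them through, presumably because of this load. As the movement accumulates, a mount can serve for half a year yet fall away within the next month or so. A twelve-month record therefore needs at least one wire in firmer tissue, which the spine's base supplies.

The procedure follows from that requirement.

1. Because the correct depth is not established, locate the cartilage and verify clearance by dissecting a comparably sized carcass.
2. To spread pressure, back two plastic plates, about 45 × 10 × 2 mm, with 3 mm silicone pads.
3. To reach the anchor, hold them on opposite flanks below the fin, front holes over the spine's base.
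4. Send a hollow needle across through the cartilage just where the spine originates, sparing the hard spine and the underlying vertebral column. It should meet greater resistance than in muscle.
5. To match the plates, send the rear needle through muscle on a parallel line one hole spacing behind.
6. Draw 0.8 mm stainless steel wires through and fix the plates.
7. Attach the tag with a 1 mm braided nylon loop, long enough to clear the fin but short enough to limit entanglement.

This reasoning has only sparse field support, from large pregnant females, and none for smaller sharks, other species or longer periods. Check it by sorting early endings by cause, inspecting wire positions on recaptures and collecting surfaced tags. An early tag still bearing the entire mount suggests pull-through.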